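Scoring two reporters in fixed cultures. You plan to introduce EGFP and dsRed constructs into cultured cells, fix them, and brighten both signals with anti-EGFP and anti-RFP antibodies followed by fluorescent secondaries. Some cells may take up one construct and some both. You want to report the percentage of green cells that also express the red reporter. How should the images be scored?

Immunostained overlap can appear without co-expression. With one goat anti-EGFP and rabbit anti-RFP combination, cultured cells carrying only EGFP stain in both colors, while dsRed cells stay red-only and so give no warning. The anti-RFP may be binding EGFP, or a secondary antibody may be cross-reacting. Before scoring, stain EGFP-only and dsRed-only samples with your full antibody set and image them at your experimental settings. If the EGFP-only cells turn red, switch antibody combinations, repeat the check and restain. Count overlap once those cells show no red and the dsRed cells are cleanly detected.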